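Big yeast colonies look like the successes of a gene-editing experiment. Yet when the editing plasmid contains two GAL1 promoters, they are often unedited, probably because recombination deletes the costly machinery and frees those cells to grow.

Likewise, a shrinking edited fraction in human cell cultures suggests a harmful edit. After polyethylenimine delivery, however, even harmless edits dwindle, probably because edited cells received the most toxic reagent. In both cases, growth seems to favour cells that escaped a burden.

**Exercise.**

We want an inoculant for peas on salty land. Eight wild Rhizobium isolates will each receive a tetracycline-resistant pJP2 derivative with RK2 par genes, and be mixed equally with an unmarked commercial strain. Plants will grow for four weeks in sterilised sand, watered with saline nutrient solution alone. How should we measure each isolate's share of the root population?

**Solution.** The label is dispensable cargo, carried through many unselected divisions. Cells that escape such cargo leave descendants without it. The plasmid corresponds to the editing machinery or reagent, and root colonisation to growth in culture. Here, though, escapees still belong in the count. Tetracycline plates would miss them, and a good inoculant could be rejected.

Despite par, roughly a quarter of wild isolates tested readily lose such plasmids, and normal growth is no reassurance. Grow each marked isolate alone for about 20 generations without antibiotic, plate nonselectively, and patch at least 100 colonies onto tetracycline. Repeat with singly inoculated plants at four weeks. Where root retention is near 100%, use selective counts. Elsewhere, also identify sensitive colonies from the mixture by strain-specific PCR, and credit them to the right strain.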